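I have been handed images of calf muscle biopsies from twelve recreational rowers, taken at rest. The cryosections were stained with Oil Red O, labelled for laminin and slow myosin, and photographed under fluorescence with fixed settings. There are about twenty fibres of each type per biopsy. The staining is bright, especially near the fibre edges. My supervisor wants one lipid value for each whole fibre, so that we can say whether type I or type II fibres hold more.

Those bright edges make me pause, because Oil Red O can shift apparent lipid towards the periphery. It misses many droplets and may stain membrane lipids. If I were asked where in the fibre triglyceride is stored or used, I would need BODIPY 493/503 or electron microscopy before believing the pattern.

But I am only ranking fibre types, with one value per fibre. No edge is being compared with a centre, and the two dyes can be expected to give the same ranking. These images will do.

I will outline each fibre from its laminin border, assign its type and apply one threshold throughout. Content is 100 × stained area / fibre area. I will average within each type for each rower, then run a paired comparison on the twelve pairs of means, since fibres from one person are not independent.

I will report the difference and its confidence interval, naming the stain because absolute percentages depend on the dye. There is no reason to cut more sections.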